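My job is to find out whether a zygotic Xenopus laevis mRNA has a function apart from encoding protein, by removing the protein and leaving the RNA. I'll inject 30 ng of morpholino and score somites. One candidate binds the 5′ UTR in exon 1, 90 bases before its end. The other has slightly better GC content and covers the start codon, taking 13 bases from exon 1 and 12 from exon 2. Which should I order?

The whole argument depends on silencing a molecule without changing how it is made. A binding site that is completed only during processing looks ideal for that. But its pieces are already there in the precursor, right where the processing has to happen, and partial binding may be enough to interfere.

The second candidate has a foothold at either end of intron 1. If the intron stayed in and the transcript decayed, I would lose RNA and protein together. I would then assign every defect to the protein, and could dismiss the RNA function I am looking for.

About 12 consecutive bases can be enough for a junction-spanning morpholino to cause retention, presumably by obstructing splicing. There is little evidence on how common that is, but I have an alternative, so I'll order the exon 1 candidate. It also avoids internal exons, where even a start-codon morpholino can cause skipping.

I still need to show that the RNA survives intact. At 30 ng, I'll run RT-PCR from exon 1 to exons 2 and 3, looking for longer and shorter products beside control-injected siblings, with DNase treatment and a reaction lacking reverse transcriptase. Because decay could hide an abnormal band, I'll also measure the correctly spliced product against a reference transcript.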